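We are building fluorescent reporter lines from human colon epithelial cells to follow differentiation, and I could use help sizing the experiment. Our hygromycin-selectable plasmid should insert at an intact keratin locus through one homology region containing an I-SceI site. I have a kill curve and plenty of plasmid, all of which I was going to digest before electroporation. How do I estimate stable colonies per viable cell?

Keep some plasmid circular. Pre-cutting can lose about two thirds of stable colonies, and hurt targeting further, compared with cleavage inside the cell. That guidance comes from fibrosarcoma cells, so check yours.

Compare digested donor, circular donor plus nuclear-localized I-SceI plasmid, and circular donor alone, matching total DNA with empty vector. For each, select at several densities and plate about 500 cells without drug. Divide resistant colonies by the product of cells plated and plating efficiency, and confirm targeting across both junctions. Until then, budget triple the cells for digested donor.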